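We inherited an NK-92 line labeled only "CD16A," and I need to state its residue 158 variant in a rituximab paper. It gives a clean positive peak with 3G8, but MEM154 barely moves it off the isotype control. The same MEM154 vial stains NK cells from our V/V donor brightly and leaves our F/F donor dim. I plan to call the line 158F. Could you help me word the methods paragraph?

For now, write "CD16A-positive by 3G8; residue 158 undetermined." An NK-92 transfectant expressing 158V can give exactly this pattern. The likely reason, though it has not been directly tested, is receptor density: transfectants can stain ten to a hundred times less brightly for CD16 than primary NK cells. Your donors show that the vial works on bright cells, which leaves open whether it could detect V on your line.

1. Keep the 3G8 result as evidence of surface expression.
2. Extract RNA, make cDNA, and amplify and sequence FCGR3A across residues 48 and 158. The latter is 176 in precursor numbering. A verified construct sequence is an acceptable second choice.
3. Include parental NK-92, which retains its own FCGR3A, and a reaction without reverse transcriptase to reveal DNA carryover.
4. Report the variant that the sequence shows.

If you want MEM154 in the paper, stain sequence-verified V and F NK-92 transfectants alongside, with matching culture conditions and similar 3G8 signal. Interpret it only if they separate reproducibly. Should your line sequence as V, its weak staining is no contradiction.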